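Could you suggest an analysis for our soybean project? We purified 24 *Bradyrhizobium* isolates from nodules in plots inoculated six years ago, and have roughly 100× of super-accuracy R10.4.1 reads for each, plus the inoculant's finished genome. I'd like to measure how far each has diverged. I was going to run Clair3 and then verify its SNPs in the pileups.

Verifying Clair3's list is customary, but it cannot expose SNPs missing from every isolate's output. With `--haploid_precise`, good variants misclassified as heterozygous vanish, and accepting that whole class does more harm than good.

Stay with mapping, but add PACU. Filter each caller separately, pool their positions, and tally bases there in all 24 isolates, using N without a convincing majority on each strand. Leave repeats unmasked where reads place uniquely at normal coverage.

The evidence comes from Enterobacterales, so check a subset with Illumina, and test uncertain groups against polished assemblies.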